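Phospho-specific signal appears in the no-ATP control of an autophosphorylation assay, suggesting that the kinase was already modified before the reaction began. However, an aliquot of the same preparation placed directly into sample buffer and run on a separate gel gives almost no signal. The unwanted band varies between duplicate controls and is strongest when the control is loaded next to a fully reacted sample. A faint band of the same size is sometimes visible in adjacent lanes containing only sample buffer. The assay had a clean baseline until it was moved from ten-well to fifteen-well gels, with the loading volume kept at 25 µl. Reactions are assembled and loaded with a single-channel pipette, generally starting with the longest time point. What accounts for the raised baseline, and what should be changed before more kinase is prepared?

Reacted sample is almost certainly spilling between wells. The neighbour effect and bands in buffer-only lanes point to this, and 25 µl is at or beyond the capacity of many fifteen-well gels. The clean aliquot argues against prior phosphorylation, so you don't need new kinase.

Load 10 to 12 µl, or return to ten-well gels. Use a fresh tip for every sample, because starting with the longest time point also favours carryover. Assemble and load controls first, and leave a buffer-only lane beside them.

To confirm, run the same no-ATP control both beside a reacted sample and several lanes away. If it is still positive when isolated, remake it with fresh reagents, since ATP or reacted kinase probably entered the tube.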